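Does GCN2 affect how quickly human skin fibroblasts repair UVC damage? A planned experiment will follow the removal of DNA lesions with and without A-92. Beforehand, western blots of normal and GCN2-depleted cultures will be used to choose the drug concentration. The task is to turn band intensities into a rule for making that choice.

Activated GCN2 phosphorylates itself at Thr899 and eIF2α at Ser51, but those signals need not respond equally to an inhibitor. In UVC-exposed U2OS cells, A-92 eliminates the Ser51 rise at a dose that preserves most Thr899 signal. A rule built on Thr899 can therefore demand too much drug. Since laboratories report differing outcomes, measure both across a dose series in the fibroblasts, using the repair experiment's schedule.

Band intensity also reflects loading, so divide phospho-eIF2α by total eIF2α. Let this ratio be b in unstressed vehicle, s in irradiated vehicle and d in irradiated cells with drug. UVC adds s − b, of which d − b survives treatment. The surviving fraction is thus f = (d − b) / (s − b).

A wholly GCN2-dependent response has a target of zero. Other kinases also phosphorylate Ser51, so if depleted cultures still respond, their level becomes the target. Excess A-92 can itself elevate the ratio, so each dose needs an unirradiated partner.

If Thr899 tracks f, use either. Otherwise, begin with the least drug that meets the target while its partner stays at b.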